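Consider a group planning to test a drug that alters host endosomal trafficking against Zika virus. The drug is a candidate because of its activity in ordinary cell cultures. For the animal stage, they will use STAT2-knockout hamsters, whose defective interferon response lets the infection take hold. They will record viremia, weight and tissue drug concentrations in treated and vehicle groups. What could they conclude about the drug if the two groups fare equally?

Begin with what has to happen for a treated hamster to benefit. The drug must reach the infected cells, it must inhibit the virus in those cells, and that inhibition must alter the infection. A failure at any link produces the same negative result.

Tissue concentrations test the first link. It is tempting to take the second for granted from the culture work, but those cells did not come from these animals. That link can break: trifluoperazine inhibits dengue in wild-type mouse macrophages, yet has no effect in interferon-receptor-deficient AG129 macrophages and gives no survival benefit in that strain. Something similar is conceivable in knockout hamsters, so the second link needs its own measurement, preferably before any dosing.

The measurement must use the model's cells, with normal cells for reference. Grow bone marrow-derived macrophages from knockout and wild-type hamsters. Infect them alike, treat with drug or vehicle at matched concentration and duration, and measure viral RNA and infectious titer. Dying cells can mimic inhibition, so check viability. A virus that does not grow leaves nothing to inhibit, so check replication in both vehicle groups.

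The two lines may support different amounts of virus, which means each needs its own baseline. For each readout, calculate

log reduction = log10(vehicle value ÷ drug value)

separately for knockout and wild-type cells. A gap between these reductions shows that the lines respond differently, whatever the explanation turns out to be.

The decision now follows. If knockout cells respond and exposure is adequate, the first two links hold, and the group should count a hamster failure against the drug. If only wild-type cells respond, the hamster result cannot say how a normal host would fare, and success in macrophages cannot say either. The group should then record efficacy as unresolved, neither drop nor promote the drug, and test it next in interferon-competent primary human cells.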